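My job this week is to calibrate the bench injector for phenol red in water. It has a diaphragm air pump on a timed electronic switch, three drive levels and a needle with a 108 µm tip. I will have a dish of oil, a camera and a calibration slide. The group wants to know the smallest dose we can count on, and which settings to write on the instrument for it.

My instinct is to pick the lowest drive, but that would work against me. Low pressure only ejects stably with longer pulses, which leaves the minimum about twice as big. I'll begin on the highest level at 10 ms, expecting a floor of around 25 nL at that length or shorter.

I need several drops per setting, photographed with the scale. Volume is πd³/6, so I'm looking for diameters near 363 µm. I can't apply that formula to anything split or flattened.

Keeping the drive fixed, I'll move the duration both ways until ejection turns unreliable. Then I'll do the same on a lower level, since our pump may differ from the design those figures describe. Scatter of about 15% would be normal on any level, so it is no reason to back off the pressure.

After fitting volume against duration over the stable range, I'll confirm with fresh drops. The label must say that the volume was measured in oil and may differ in tissue. If top drive gives the smaller stable drop, I'll write down its shortest stable pulse. Otherwise, I'll list whichever setting reaches our dose with less scatter.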